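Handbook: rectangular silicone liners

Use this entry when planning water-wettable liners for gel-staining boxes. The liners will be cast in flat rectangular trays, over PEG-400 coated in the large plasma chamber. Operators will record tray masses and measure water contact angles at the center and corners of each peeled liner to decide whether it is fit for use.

1. Activate the tray with Ar/O2 plasma to help spreading, weigh it, and cover its floor with PEG-400.
2. Drain it under vacuum for one hour, inverted at about 35°. This step matters most. In small dishes, briefly drained PEG beyond about 50 μm gives incomplete skins and water-repellent castings. Expect that risk here, although it is not established for these trays or this chamber.
3. Reweigh, and drain further if the residue exceeds 3.4 mg/cm², equivalent to 30 μm. Do not substitute wiping. The benefit could come from removing gas or water, or from the floor supporting the skin, and vacuum draining allows for both.
4. Treat with argon, deposit about 200 nm of ethylene plasma polymer, and treat with argon again. A 50 nm film wets only moderately, and Ar/O2 skins are patchy.
5. Look for a continuous matte skin, then cast one liner to check that the process carries over to this equipment.
6. Peel and rinse it. Start the full batch once its center and corners read about 20° or less.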